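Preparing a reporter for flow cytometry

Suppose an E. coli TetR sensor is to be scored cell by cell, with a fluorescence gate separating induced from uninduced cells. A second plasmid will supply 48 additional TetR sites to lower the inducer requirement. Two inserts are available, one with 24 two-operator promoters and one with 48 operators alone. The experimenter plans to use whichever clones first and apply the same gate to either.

These inserts are not interchangeable. Bare operators are stronger TetR decoys than an equal number of operators within intact promoters. The stronger decoy raises uninduced fluorescence further, so a gate suited to the promoter array may count uninduced cells as positive. No fixed conversion factor should be used to move the gate between designs.

Start with bare operators, separated by varied 10–30 bp spacers, free of sigma factor binding elements and followed by a terminator. Then treat length as the main adjustment, trying 6, 12, 24 and 48 operators, for example. The half-maximal inducer concentration falls over the first few dozen repeats, but further gains cannot be assumed. Meanwhile, added sites increase leak, and a few hundred per plasmid can flatten the response.

Record distributions across an inducer series for each length and for the empty backbone. Examine their widths as well as their centres, because TetR decoys generally increase cell-to-cell variation. Select the shortest array that separates the populations at the required dose, and set the gate using that strain's own uninduced cells.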